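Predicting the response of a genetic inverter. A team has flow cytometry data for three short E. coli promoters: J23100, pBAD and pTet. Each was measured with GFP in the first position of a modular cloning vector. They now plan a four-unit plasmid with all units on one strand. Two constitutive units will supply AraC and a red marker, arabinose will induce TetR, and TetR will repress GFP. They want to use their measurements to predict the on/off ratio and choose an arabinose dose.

The prediction holds only if each promoter keeps its measured strength after assembly. Three units will acquire new upstream scars, and RNA polymerase contacts that DNA. A four-base change can shift expression tenfold or more, so TetR might never reach a repressing level. Promoters respond differently to each scar, which rules out a shared correction factor. Secure the model's inputs first.

1. Measure each promoter with a reporter behind every junction it might occupy. Take its working first-position level as the target.
2. Judge the margin. A reporter at B times autofluorescence falls to 1 + (B - 1)/f after an f-fold loss. Allow f = 10 for unmeasured combinations. Promoters that perform adequately in place need no screen, although insulating all of them can help a circuit.
3. Where the margin is insufficient, retain the original junction or build a spacer library in the worst context. Do not rely on a designed neutral spacer, whose effect is unpredictable.
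4. Insert 36 random bases between scar and promoter by inverse PCR with two 5'-phosphorylated primers, each bearing 18 degenerate bases. Follow with DpnI digestion, blunt ligation and transformation.
5. Measure about two 96-well plates of clones, comparing geometric means with the target. Test pBAD and pTet both induced and uninduced, with their regulators present.
6. Retest and sequence matching clones. If none match, change the promoter or ribosome binding site.
7. Treat each spacer and promoter as one part. Give the two J23100 copies different spacers to limit recombination.
8. Swap junctions or reorder units, and confirm that expression and induction ratios stay near their targets.

Now fit the model to background-subtracted measurements of these final parts. Divide predicted GFP without arabinose by predicted GFP at each dose, and choose the lowest dose giving the required ratio. Confirm it on the complete plasmid, since polymerase can reach past a spacer and downstream interactions remain unvalidated.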